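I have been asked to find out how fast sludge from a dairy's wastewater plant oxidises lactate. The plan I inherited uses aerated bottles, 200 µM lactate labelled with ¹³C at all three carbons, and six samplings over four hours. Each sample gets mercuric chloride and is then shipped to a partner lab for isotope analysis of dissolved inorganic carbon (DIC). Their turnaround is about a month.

What worries me is that month. My early vials will hold nearly 600 µM of organic ¹³C, so survivors respiring just a twentieth would add about 30 µM to the signal. Heavy mercury dosing can fail in sediment. I don't know whether it does in sludge, although organic matter can bind mercury.

I therefore need separate evidence of what had been eaten at each sampling. Starting at zero, I'll freeze an unpoisoned, filtered twin straight away and later measure its labelled and unlabelled lactate by GC-MS.

For each shipped vial, I'll multiply DIC by its ¹³C atom fraction above natural abundance. That excess cannot legitimately exceed three times the fall in labelled lactate. Anything over by more than the combined measurement error gets excluded and listed in my report. I'll fit the remainder against time, adjust for removed volume, headspace CO₂ and dilution, and divide by the labelled share of lactate.

Growth also takes up carbon, leaving room for small failures to hide. So first I'll spike poisoned sludge liquor with label and compare immediate readings with month-old ones. A rise means I need better fixation or faster analysis.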